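Amyloid dyes are used to map protein deposits in brain sections. The oligothiophenes do this for one inherited prion variant, but may fail to mark genuine plaque cores in another, perhaps owing to a different filament shape. Those cores drop off the map.

Plant biologists face something similar when tracking phenolic compounds fed to cells. Much of the dose is stored with sugars attached, invisible to an assay for the original compound, and even the direction of transport can be misread. Each method recognizes less than its user means to count.

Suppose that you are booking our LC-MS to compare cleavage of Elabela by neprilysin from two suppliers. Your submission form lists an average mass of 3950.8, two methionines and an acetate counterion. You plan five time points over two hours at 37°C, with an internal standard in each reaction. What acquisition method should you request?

Any short ion list defines your target narrowly, and whatever falls outside it is scored as gone. Oxidized Elabela would be your unstained core or your sugar-tagged store. Since it accumulates during incubation, omitting it draws a decay curve even without cutting, and could make one supplier's enzyme look more active.

Ask us to record all full-length forms. Oxidized peptide remains uncleaved and may make up almost half your final sample. We need to measure it in every vial, because its formation may depend on the enzyme preparation and a no-enzyme blank may miss it. We will first scan each reaction's earliest and latest samples, checking m/z 659.5, 662.1 and 664.8. Keep the same charge states throughout, sum the unmodified and oxidized areas, divide by the standard, and compare suppliers using those totals relative to time zero.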